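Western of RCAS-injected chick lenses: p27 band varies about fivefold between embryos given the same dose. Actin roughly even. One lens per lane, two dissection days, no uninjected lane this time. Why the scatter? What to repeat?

Most likely the lenses really were infected to different extents, assuming this is viral Gag p27. The same dose rarely means the same delivery: some leaks from the lens vesicle, and RCAS spreads only through dividing cells, so small early differences grow. Fivefold between single lenses isn't surprising.

Next I'd suspect a batch effect from stage, time since injection or virus handling. Sort your existing lanes by day. If the days separate, match those conditions and use a fresh aliquot each session. Scatter within both days points to delivery. The blot could also contribute, since saturated actin hides uneven loading. Finally, some embryos express endogenous Gag, even in SPF flocks. It varies between flockmates and could add to your band, though how much it contributes in lens is uncertain.

Rerun the leftover lysates first, with equal protein, days interleaved and a total protein stain for normalisation. Include lenses from about eight uninjected embryos of the same flock, infected DF-1 lysate as a positive, and a twofold dilution series of your strongest sample to check linearity. If the spread shrinks, it was the blot. If it persists with blank controls, infection is the likely answer, though blanks can't rule out endogenous Gag in another embryo. A band in the controls suggests endogenous Gag, so check the flock's status and blot for your insert instead.

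For new injections, use one titred stock and a narrow stage window, add Fast Green, and keep only embryos in which the vesicle visibly fills. Collect six to eight lenses at a fixed time, trimming off adherent tissue, which may be infected too. Save each opposite lens as a matched control, bearing in mind that virus can occasionally reach it. Section a few more to see how coverage varies. Stain for a tag or your vector's envelope subgroup, or use a subgroup-specific gp85 in situ probe, since endogenous Gag patches can mimic infection.

If the scatter remains, pool three to five lenses per sample, with at least three independent pools, for group comparisons. If you're relating infection to a phenotype, keep the lenses separate and use the variation.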